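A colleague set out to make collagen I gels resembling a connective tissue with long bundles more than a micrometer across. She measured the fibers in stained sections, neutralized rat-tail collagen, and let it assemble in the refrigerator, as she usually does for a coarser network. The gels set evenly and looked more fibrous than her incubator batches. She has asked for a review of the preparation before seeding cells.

Recast the gels at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Refrigeration does enlarge fibers, but looking coarser than a warm gel does not establish a tissue match, and crowding gets closer to bundles of this size. Although one might expect a crowder to seed many small fibers, at this occupancy it makes them longer and thicker. Do not substitute a heavier PEG, which weakens the effect, possibly by raising viscosity.

The required mg/mL equals molar mass in g/mol divided by 2.52 times the cubed hydrodynamic radius in nm. Here that is 8000/(2.52 × 2.5³), or about 200, an estimate worth bracketing. Blend equal volumes of 400 mg/mL PEG in PBS and 2.25 mg/mL collagen at pH 7.5, warm for an hour, and rinse twice in PBS.

Support for this approach is still narrow, so image the new and refrigerated gels by confocal reflectance and trace them exactly as the tissue was traced. Record stiffness before interpreting cell behavior, because bundling can raise it severalfold.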